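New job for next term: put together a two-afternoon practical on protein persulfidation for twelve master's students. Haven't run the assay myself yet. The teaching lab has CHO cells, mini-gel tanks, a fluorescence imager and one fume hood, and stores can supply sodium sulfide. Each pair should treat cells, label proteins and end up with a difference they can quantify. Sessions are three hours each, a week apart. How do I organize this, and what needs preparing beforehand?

I'd use the dimedone switch assay, with treatment and blocking in week one, then labeling and gels in week two. I'd make the polysulfide Na₂S₄ the main treatment, since it modifies reduced thiols directly, while a brief Na₂S pulse may leave students no difference to quantify. Sulfide results vary between labs, so I'll test both in our CHO cells. I need to order Na₂S₄, NBF-Cl, DAz-2, Cy5-alkyne, click reagents and precast gels, and check that the imager reads Cy5 and 488 nm excitation.

On afternoon one, each pair gets six wells, two each for vehicle, 200 µM fresh Na₂S₄ and 200 µM fresh Na₂S, treated for 30 minutes in serum-free medium. They lyse in SDS buffer containing 5 mM NBF-Cl, block for 30 to 60 minutes at 37 °C, precipitate with methanol/chloroform and freeze the washed pellets. I'll stagger pairs through the hood, dispense both donors myself and keep their waste away from acid.

On afternoon two, they redissolve the pellets, label with 50 µM preclicked DAz-2/Cy5 for 30 minutes at 37 °C, and run gels. Each lane's Cy5 signal is divided by its NBF signal to correct for loading. I'll do the postlabeling cleanup on a set beforehand in case time runs short, then pool the class ratios.

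My priority is a full rehearsal a month ahead, including the week in the freezer and a control without DAz-2. I'll also try an hour of Na₂S, which raises total signal in some cells. If even the Na₂S₄ response is weak, I'll check the labeling and switch to treating lysates with polysulfide. I'll also seed six plates plus spares a day or two before class and keep a good pilot image for anyone whose gel fails.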